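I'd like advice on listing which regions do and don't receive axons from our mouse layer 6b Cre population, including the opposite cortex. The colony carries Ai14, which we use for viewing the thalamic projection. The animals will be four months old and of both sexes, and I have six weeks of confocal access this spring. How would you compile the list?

Many would worry that late-growing axons have yet to arrive, but at four months these pathways are established. My concern is that your list includes negatives, while your label is proven only on a heavy projection. Tests that suit abundant signals can score modest ones as zero. Screens for bacteria that disable a penicillin-destroying enzyme can miss weak producers at the usual penicillin dose, even while a strong control works beautifully.

The thalamus is your strong control. Ai14 can fill it and leave real callosal axons invisible, probably because they are fine or dispersed, so you could wrongly strike off the opposite cortex.

Before listing any target as negative, inject one hemisphere with AAV2-CAG-Flex-ArchT-GFP, starting at 200 nL, and wait three to four weeks. Include large injections, and motor as well as sensory areas. Verify that green somata are red too, and lie only in the injected layer 6b. Examine serial sections of the opposite cortex as well as the callosum, beginning at the mirror-image site.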